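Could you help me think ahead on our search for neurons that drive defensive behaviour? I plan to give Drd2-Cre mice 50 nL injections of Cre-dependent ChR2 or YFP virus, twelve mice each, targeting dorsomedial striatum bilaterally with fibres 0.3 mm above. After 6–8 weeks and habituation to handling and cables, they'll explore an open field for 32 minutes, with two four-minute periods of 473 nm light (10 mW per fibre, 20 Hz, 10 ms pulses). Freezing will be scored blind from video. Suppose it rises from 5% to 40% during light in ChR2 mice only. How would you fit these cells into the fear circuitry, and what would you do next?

Video scoring records an absence of movement, so its meaning depends on why the mouse stopped. Most Drd2-expressing cells in dorsomedial striatum are indirect-pathway projection neurons. Driving them inhibits the external globus pallidus, increases basal ganglia output and suppresses thalamic and brainstem motor targets. Bilateral stimulation is therefore expected to produce slowed movement and parkinsonian pauses, and that effect is easily large enough to explain a rise from 5% to 40% without any fear.

The YFP group matches surgery, tethering, visible light and heating, so its lack of response makes those poor explanations. Motor suppression does not cancel, because it occurs only in ChR2 mice and only during light, exactly as induced fear would. Blinding cannot separate states that look alike. Freezing is a valid index of fear when animals remain able to move normally, and this stimulation removes that assurance.

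The result would therefore show that these cells can suppress movement, most likely through their ordinary motor role, and would not yet place them in the fear circuitry. The next experiment should test whether stimulated mice can move when they need to, using a rotarod or treadmill and analysis of gait and movement initiation. Slow movement between pauses and prompt resumption of exploration at light offset would favour motor suppression. Evidence for a defensive state should come from measures independent of immobility, such as threat-like autonomic changes and avoidance of a stimulation-paired place tested with the light off, although avoidance alone shows only aversion. Real-time place testing would mislead, since immobilised mice become stranded on the stimulated side. A role in fear would become credible if these cells responded to threats beyond their activity during ordinary stops, and if inhibiting them reduced threat-evoked freezing without simply causing hyperactivity.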